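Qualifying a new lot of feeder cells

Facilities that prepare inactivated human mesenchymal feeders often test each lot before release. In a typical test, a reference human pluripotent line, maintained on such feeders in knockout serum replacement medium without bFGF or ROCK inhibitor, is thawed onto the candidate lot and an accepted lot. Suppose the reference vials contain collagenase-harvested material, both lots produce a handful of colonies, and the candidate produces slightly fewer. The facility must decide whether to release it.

Rejecting the lot on these counts could discard good feeders because of poor reference vials. With only a handful of colonies, chance overwhelms modest differences. Although clumps are the customary way to freeze pluripotent cells, they can recover worse than single cells in this system. The likely reasons are that dissociation provides many more potential colony founders and exposes them more evenly to cryoprotectant.

Supplementing the test with bFGF is no remedy. On human mesenchymal feeders it suppresses single-cell recovery, and omitting it for just the first two days gives only partial relief. The better course is to remake the reference stock.

1. Begin with cells grown for several passages on accepted feeders without added bFGF.
2. After a PBS rinse, incubate each well of a six-well plate in 1 ml of Accutase at 37°C until colonies separate readily. Nine minutes is a provisional starting time.
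3. Triturate gently, add about 4 ml of medium, and strain. Count the cells and spin for five minutes at roughly 200 × g.
4. Freeze one well per vial by the standard DMSO procedure, including some matched clump vials.
5. Thaw both preparations into triplicate wells of accepted feeders, omitting bFGF throughout.
6. Score undifferentiated, alkaline phosphatase-positive colonies at about day 12. Yield per harvested well equals the mean count divided by the fraction of that well seeded.
7. If single cells yield more, verify their pluripotency markers and karyotype, since dissociation can select abnormal clones. Then divide each of several vials equally between candidate and accepted lots and compare yields.

The local comparison matters because the advantage rests on sparse evidence and has no dependable size. It should not be assumed for feeder-free surfaces or for mouse feeders, on which bFGF is required to prevent differentiation.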